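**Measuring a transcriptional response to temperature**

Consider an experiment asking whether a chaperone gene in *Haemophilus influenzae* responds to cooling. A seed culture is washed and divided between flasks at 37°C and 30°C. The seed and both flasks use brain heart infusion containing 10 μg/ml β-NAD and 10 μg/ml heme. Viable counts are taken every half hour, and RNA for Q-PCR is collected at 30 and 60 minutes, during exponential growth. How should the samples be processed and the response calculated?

A standard relative expression analysis suits this experiment. Washing and transferring *H. influenzae* calls for extra care when a seed grown in low heme, around 0.1 μg/ml, is then deprived of both iron and heme. Some strains treated that way give RNA yields too erratic for Q-PCR by the time counts peak, and they need a 2 μg/ml seed. Here the cells have 10 μg/ml heme before and after transfer, and no chelator is added. They are never starved, so that problem does not arise.

The work proceeds in six steps.

1. Grow at least three independent seeds, and divide each between the two temperatures. Bring the broth to temperature beforehand so that the shift has a clear starting time.

2. At 30 and 60 minutes, transfer samples directly into an RNA stabilizing reagent. Bacterial messages turn over within minutes, so handling should be quick and uniform.

3. Extract the RNA, treat it with DNase, and check its concentration and integrity.

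4. Reverse transcribe equal amounts. Include reactions without reverse transcriptase to detect remaining DNA, and reactions without template to detect contamination.

5. Amplify the chaperone transcript and a reference such as *gyrA*. Confirm that the reference is stable at both temperatures and that both primer pairs amplify with close to 100% efficiency.

6. For each sample, calculate ΔCq as the target Cq minus the reference Cq. Subtract the ΔCq of the paired 37°C flask from that of the 30°C flask to obtain ΔΔCq. The fold change is 2 raised to the power of −ΔΔCq.

Calculate means and confidence intervals on the ΔΔCq values, treating each independent seed as one replicate, and convert to fold changes afterward. Keep the medium and sampling times as planned, and interpret a reproducible difference as a response to the lower temperature.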